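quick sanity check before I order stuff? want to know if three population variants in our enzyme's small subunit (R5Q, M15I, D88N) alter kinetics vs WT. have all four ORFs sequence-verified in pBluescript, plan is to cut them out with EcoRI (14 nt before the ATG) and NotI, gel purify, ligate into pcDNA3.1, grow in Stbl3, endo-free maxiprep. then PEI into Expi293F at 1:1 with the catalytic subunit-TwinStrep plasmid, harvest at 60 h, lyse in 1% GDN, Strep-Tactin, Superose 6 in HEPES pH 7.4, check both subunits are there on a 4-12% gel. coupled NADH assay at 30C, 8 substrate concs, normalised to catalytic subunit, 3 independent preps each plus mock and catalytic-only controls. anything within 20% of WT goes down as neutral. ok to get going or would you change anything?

Most of this treats the four constructs alike, so I looked for steps that might not. EcoRI to NotI gives the right orientation in pcDNA3.1(+), assuming that is your version. Endogenous small subunit could join the tagged catalytic subunit, but your catalytic-only control should reveal that, and the mock covers background NADH oxidation. GDN is mild, and size exclusion followed by a gel should expose major loss of the partner.

The part that worries me is the 14 nt carried over ahead of the ATG. The vector supplies no Kozak sequence for your insert, and verifying the ORF doesn't tell you whether its start context works well in human cells. If it is weak, some ribosomes will scan past and may start at Met15, producing a subunit missing its first 14 residues. WT, R5Q and D88N could then be mixtures of long and short forms, while M15I cannot make that short form at all. The short form also lacks residue 5, so in the R5Q prep it would be identical to truncated WT.

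If the N-terminus affects activity, M15I could therefore look different because of your cloning context, while a real R5Q effect could be diluted into your 20% neutral band. The size difference is only roughly 1.5 kDa, which is easy to miss on a 4-12% gel. Independent preps would reproduce the bias, and normalising to catalytic subunit wouldn't correct it. How much this matters depends on the sequence around both ATGs and whether the short form assembles.

I'd make two changes before going ahead. Give all four constructs GCCACC directly before the ATG, leaving the coding sequence alone, unless that leader already provides a strong context. Then check the purified small subunits by intact mass to confirm they are full length. I can't say that leaky initiation will happen, but I'm fairly confident the risk justifies fixing it before you order.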